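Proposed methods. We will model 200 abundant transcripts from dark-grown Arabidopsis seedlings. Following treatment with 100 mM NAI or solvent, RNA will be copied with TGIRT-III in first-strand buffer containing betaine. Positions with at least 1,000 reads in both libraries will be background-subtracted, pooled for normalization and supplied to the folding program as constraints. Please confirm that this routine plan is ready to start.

Colleague's comments. The pooling step hands measurements of different chemical groups to software that treats a given number identically wherever it occurs. Any unevenness in sensitivity is then built into the model as though it belonged to the sample.

Your program rewards pairing at low values. A base that responds faintly will therefore be pushed into helices, and under these conditions I would expect spurious stems in adenine-rich stretches.

This may be surprising, since adenine usually gives generous SHAPE signals. With NAI and TGIRT-III, however, its mutation rate can rise least of the four. The enzyme may be responsible, though mutation rates cannot distinguish poor reading from less modification.

The bench work can proceed, but amend the analysis. Before normalizing, calculate adenine's mean increase relative to the other bases in every replicate, and repeat this at accessible, unpaired ribosomal RNA sites. Where adenine is weak but still separates paired from unpaired positions, try a separate scale for each base. Where it cannot separate them, withhold its constraints. These are untested precautions, so adopt one only if it brings the ribosomal model closer to the known structure.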